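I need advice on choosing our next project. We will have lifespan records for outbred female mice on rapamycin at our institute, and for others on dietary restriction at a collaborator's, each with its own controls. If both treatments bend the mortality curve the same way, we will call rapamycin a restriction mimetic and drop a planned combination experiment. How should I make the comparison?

Matching shapes won't justify that decision, and mismatched ones won't show different mechanisms. In diverse females, each of these treatments can disagree with itself: its Gompertz slope and baseline effects can differ greatly between cohorts fed and housed differently, despite similar hazard ratios and a highly significant split in one.

Report each treatment's survival curves and hazard ratio. Then run both together in independent cohorts with a shared starting age, directly comparing slope and baseline effects across cohorts. Characterize either treatment only where its split recurs. Meanwhile, withhold the mimetic label and keep the combination experiment.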